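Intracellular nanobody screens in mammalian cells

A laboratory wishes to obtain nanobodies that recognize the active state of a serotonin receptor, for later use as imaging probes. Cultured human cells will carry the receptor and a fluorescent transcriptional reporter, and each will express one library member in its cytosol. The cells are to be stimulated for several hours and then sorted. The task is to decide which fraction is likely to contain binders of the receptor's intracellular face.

It is tempting to collect only dim cells, on the grounds that a nanobody in the G protein pocket must obstruct signaling. A reporter read over hours, however, also reflects how much receptor reaches the surface and how readily it binds agonist. In yeast that secrete their own agonist, cytosolic active-state nanobodies increase the stimulated output of a mutant angiotensin receptor some two- to tenfold or more, leaving basal output unchanged. Chaperoning is a candidate explanation. By contrast, the nanobody AD101 abolishes the adenosine A2A response. Enhancement is established for that yeast angiotensin system, and a serotonin receptor in human cells could go either way. Poor surface expression does not predict the answer, since A2A has little surface signal and is still inhibited.

The screen should therefore proceed as follows.

1. Obtain a known active-state binder of the receptor, if one exists. Express it and an irrelevant nanobody separately in the screening line.
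2. Compare output per cell at zero, intermediate and maximal agonist, with the timing intended for the screen.
3. For a library of that binder's relatives, collect bright cells if it raises output and dim cells if it lowers output. The comparison gives this binder's direction without explaining it.
4. If output is unchanged, confirm binder expression and agonist response, then retain both tails separately. Do the same for a diverse library, or when no reference binder exists.
5. For the bright fraction, try the agonist dose that best separates the controls, or an intermediate dose if there is no reference. Admit twofold gains, then counter-sort unstimulated cells for baseline output. This procedure has yet to be validated on libraries.
6. For the dim fraction, exclude cells that have lost receptor or reporter.
7. Retest clones individually, without requiring increased surface receptor.

Take forward, from either fraction, the reproducible clones that spare an unrelated receptor and increase the target's affinity for agonist.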